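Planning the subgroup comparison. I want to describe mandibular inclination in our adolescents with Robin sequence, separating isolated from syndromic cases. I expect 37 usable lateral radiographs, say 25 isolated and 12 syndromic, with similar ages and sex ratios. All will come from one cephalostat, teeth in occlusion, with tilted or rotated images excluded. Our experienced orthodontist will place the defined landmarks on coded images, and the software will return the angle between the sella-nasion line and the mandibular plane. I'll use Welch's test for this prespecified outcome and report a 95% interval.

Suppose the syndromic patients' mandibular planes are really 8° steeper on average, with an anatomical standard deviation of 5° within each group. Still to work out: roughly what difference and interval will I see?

I'll start with the anatomical variation alone. The standard error of the difference is 5 × √(1/25 + 1/12), or about 1.76°. Welch's method gives roughly 22 degrees of freedom, so the 95% margin is about 3.6°.

Landmark placement takes judgement, so I wonder how much it adds. For an experienced orthodontist using well-positioned films, I'd allow roughly 1 to 1.5° of error in this angle. Independent errors add as variances, which raises the standard deviation from 5° to only 5.1 or 5.2° and leaves the expected difference unchanged. The error would need to approach 10° before the typical interval reached zero. A consistent placement habit cancels between groups. Unusual syndromic jaw contours could produce an error that doesn't cancel, but with defined landmarks and coded images I'd expect it to be small beside 8°. Uniform magnification doesn't alter angles, and equipment, occlusion, age and sex are comparable.

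I also need to consider the reference line, since some syndromes alter the cranial base. A group difference in sella-nasion slope would enter the angle degree for degree, which would matter if I attributed the whole result to the mandible's own shape. But I'm describing inclination relative to the cranial base, and nothing given suggests a consistent shift across the syndromic group anywhere near large enough to erase the difference. I'll name the reference line when reporting it.

So I expect the syndromic group to measure about 8° steeper, with a 95% interval of roughly 4° to 12°. My actual estimate will commonly land a couple of degrees either side of 8°, carrying a margin just under 4° with it. Power is roughly 98 to 99%, and the comparison can go ahead as planned.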